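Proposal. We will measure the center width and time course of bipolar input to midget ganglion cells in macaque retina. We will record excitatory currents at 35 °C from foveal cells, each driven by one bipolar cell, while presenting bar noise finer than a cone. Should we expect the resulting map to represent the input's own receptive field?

Review. Inferring an input's properties from the receiving cell can mislead, because contributions that differ lose their identities when added. In direction-selective neurons, each bar drives many overlapping inputs. Differences in their size, orientation or surround can, in models, generate substantial tuning without showing distinctively in the summed map, so those inputs need mapping individually.

That concealment requires several contributors, and these cells have one. No neighbouring bipolar field is being mixed into the current. Expect the map to describe that bipolar cell's output as delivered at the synapse. Proceed as written, reading kinetics at the central bar position and width at half maximum at the response peak.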